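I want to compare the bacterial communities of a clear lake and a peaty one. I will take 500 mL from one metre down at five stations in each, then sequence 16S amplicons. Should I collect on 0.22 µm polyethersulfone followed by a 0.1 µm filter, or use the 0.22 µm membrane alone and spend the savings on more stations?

**Best answer:** One option throws away a fraction and then speaks for the whole sample. Whenever recovery depends on a trait that varies among the things measured, the remainder is skewed, and unequally so if the groups differ. In worm lysates, a debris-clearing spin can pellet more of a protein in one genotype, making it look depleted however many replicates are run.

Your filtrate corresponds to that pellet. If one lake loses more tiny cells, their taxa will look scarcer there, and extra stations will only make the error more precise.

In coastal seawater, about a tenth of prokaryotes pass 0.22 µm (9-15% with polyethersulfone), and they are smaller than those retained and differ taxonomically. For lakes, that is grounds for suspicion, but the figure needs measuring. Take the two-filter route. Count whole water and 0.22 µm filtrate from each lake, including dim cells, and sequence both filters. Drop the second only if passage proves negligible in both lakes.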